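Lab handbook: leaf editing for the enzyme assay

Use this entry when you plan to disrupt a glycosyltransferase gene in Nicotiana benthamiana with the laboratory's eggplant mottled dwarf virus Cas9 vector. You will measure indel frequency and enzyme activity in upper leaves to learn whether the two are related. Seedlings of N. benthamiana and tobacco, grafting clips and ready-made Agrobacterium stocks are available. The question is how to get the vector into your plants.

Agroinoculate the plants directly. Grafting is for tobacco, which is hard to inoculate mechanically with this virus and gets about three times more leaf editing as rootstock than as scion. Your target is N. benthamiana, in which direct inoculation already gives systemic infection and efficient editing.

1. Grow healthy, ungrafted plants of matching age. A graft would add handling and a week of healing without solving any delivery problem.
2. Move them into insect-proof containment, because insects can spread this virus.
3. Infiltrate leaves with the Agrobacterium stocks by the standard laboratory procedure. Treat a control group with the vector carrying a non-targeting guide, since infection itself may alter enzyme activity.
4. Wait for symptoms in new growth, which indicate that the vector has moved beyond the infiltrated patches.
5. Collect young, symptomatic upper leaves and split each sample, so that both measurements describe the same tissue.
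6. Sequence amplicons from one portion and assay the enzyme in the other. These leaves are the material of interest, so use their indel frequencies as measured and plot activity against them.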